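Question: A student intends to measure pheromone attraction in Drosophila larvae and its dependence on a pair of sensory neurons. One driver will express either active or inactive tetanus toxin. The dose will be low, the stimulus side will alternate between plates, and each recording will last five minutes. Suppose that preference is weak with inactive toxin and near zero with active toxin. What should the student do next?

Model answer: A side bias in the arena is the obvious worry, but alternating the stimulus position balances that out.

More important, the design contains no group free of intervention. If a control partly reproduces the treatment, the starting level is misjudged and the overall change looks small. Psychologists encounter this when they compare a method for inducing detachment with a quiet nature video, which itself makes solitary viewers feel somewhat detached.

The inactive-toxin larvae occupy the viewers' position. Should they be partly impaired, the student would mistake a good attractant for a poor one and underestimate the full deficit.

Such impairment does occur at low pheromone doses, placing inactive-toxin larvae between non-expressing and silenced ones. Its cause is unproven, though indirect toxicity is suspected. The student should repeat the assay with a matched baseline carrying UAS-TNT and the driver's empty landing site, adding driver-only larvae to check for GAL4 effects. Differences among the baseline and toxin groups need Tukey confidence intervals, with plates as replicates. If scores fall from baseline to inactive to active, silencing contributes, but some loss may be nonspecific. The baseline should then be reported as normal attraction, and the inactive-toxin score as an intermediate value that underestimates it.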